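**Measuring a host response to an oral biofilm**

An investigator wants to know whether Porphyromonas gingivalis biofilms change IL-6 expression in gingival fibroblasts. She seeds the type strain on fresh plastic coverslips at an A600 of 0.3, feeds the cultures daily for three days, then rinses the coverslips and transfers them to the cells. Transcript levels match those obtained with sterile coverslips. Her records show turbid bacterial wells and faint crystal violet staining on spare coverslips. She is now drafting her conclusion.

Reporting that fibroblasts ignore the biofilm would assume an exposure that may never have occurred. Turbidity reflects bacteria in the well, but only material that survives rinsing reaches the host cells. Faint staining suggests that little did.

The natural remedy is to add more bacteria, yet a heavy inoculum can reduce or prevent single-species P. gingivalis biofilm formation on plastic. **Try a lower density first.** An A600 of 0.01 is enough to establish a biofilm even though most of the medium is replaced each day.

Begin by reducing brain heart infusion, supplemented with hemin and menadione, for 48 hours or longer. Wash a 48-hour anaerobic culture once with PBS, resuspend it in this medium, and measure its absorbance. Then calculate:

Stock volume = (0.01 × final volume) / stock A600.

For 30 mL from a stock reading 0.6, use 0.5 mL of stock and 29.5 mL of medium. Grow the coverslips statically and anaerobically for 72 hours, renewing roughly three-quarters of the liquid daily, and finish with one gentle PBS rinse.

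The density effect is unquantified and unexplained, so verify it before using more fibroblasts. Seed three independent cultures at 0.003, 0.01, 0.03, 0.1 and 0.3, and select the density by crystal violet retained after rinsing, less a medium-only blank. Bare coverslips in clear wells point instead to a growth problem, which calls for checking viability and oxygen exclusion. Support the staining with species-specific qPCR, allowing for its detection of dead cells and extracellular DNA. A new strain, medium, surface or growth period needs a new comparison.

Finally, repeat the fibroblast exposure with sterile controls, staining companion coverslips from each batch. The IL-6 result can be read as a response to biofilm only once attached biomass is confirmed.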